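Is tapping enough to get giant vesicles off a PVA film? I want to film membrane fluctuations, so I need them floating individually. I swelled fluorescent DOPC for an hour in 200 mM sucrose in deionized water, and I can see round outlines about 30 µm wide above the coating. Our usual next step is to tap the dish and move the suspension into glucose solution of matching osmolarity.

Yes, gentle tapping suits this preparation. It causes trouble when vesicles are grown at physiological salt, where they form packed hemispheres on the film and come away in bunches. That is when you would deposit less lipid and detach them with slow pipetting.

Your swelling solution contains sucrose and no added salt, so expect closed, separate spheres that a light tap will free. Follow your usual routine, using a cut tip and a casein-coated viewing chamber, and film the single vesicles that have no visible defects.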